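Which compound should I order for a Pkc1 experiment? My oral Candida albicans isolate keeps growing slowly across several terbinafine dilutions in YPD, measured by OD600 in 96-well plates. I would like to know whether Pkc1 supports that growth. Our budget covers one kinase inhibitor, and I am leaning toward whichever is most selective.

Choosing by selectivity leads most people to cercosporamide, which can give a false negative with terbinafine. It reportedly even makes hypersensitive mutants resistant, although genetic impairment of Pkc1 sensitizes cells to the drug. Its success with fluconazole, another ergosterol inhibitor, is no guarantee, because compatibility has to be checked drug by drug.

Order staurosporine. Titrate it alone in twofold steps from about 5 to 1,000 ng/mL, and keep the highest dose that leaves roughly 90% of growth. Run terbinafine with and without it for 48 hours at 30°C. Subtract blanks, divide each series by its own terbinafine-free control, and compare the lowest concentrations that cut growth by 80%.

If nothing shifts, verify that your inhibitor enhances micafungin. That only establishes activity, so also look for improved growth at inhibitory terbinafine doses, which signals interference. The case against cercosporamide rests on limited evidence, and this is how you could check it yourself.

If the endpoint falls, Pkc1 is implicated, but staurosporine has enough other targets that proof requires genetics.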